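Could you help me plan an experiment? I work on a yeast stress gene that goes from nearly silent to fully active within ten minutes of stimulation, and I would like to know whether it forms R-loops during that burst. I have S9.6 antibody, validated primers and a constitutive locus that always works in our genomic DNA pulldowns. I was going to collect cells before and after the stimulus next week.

Make R-ChIP your main assay. Your pulldown could miss the burst while the constitutive locus still works, most likely because newly induced hybrids are lost without fixation.

1. Prepare strains carrying FLAG-tagged RNase H1 or empty vector.
2. Fix stimulated and resting cultures of each in 1% formaldehyde for ten minutes, before harvesting.
3. Shear the chromatin, recover it on anti-FLAG beads and run qPCR.
4. Look for a stimulus-dependent gain above stimulated empty-vector and intergenic levels.

The readout is indirect and its advantage has had little testing, so keep your pulldown for comparison.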